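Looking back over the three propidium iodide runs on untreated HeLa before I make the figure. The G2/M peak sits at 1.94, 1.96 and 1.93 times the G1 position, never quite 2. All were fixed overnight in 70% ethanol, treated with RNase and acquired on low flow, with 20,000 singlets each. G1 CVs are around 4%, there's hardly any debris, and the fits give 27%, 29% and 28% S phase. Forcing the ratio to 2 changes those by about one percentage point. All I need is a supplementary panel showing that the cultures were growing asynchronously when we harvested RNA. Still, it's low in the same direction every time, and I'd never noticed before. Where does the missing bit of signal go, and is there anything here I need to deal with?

Nothing here needs fixing. Ratios of 1.93 to 1.96 are normal for PI, and a consistent shortfall is expected with the same protocol and instrument. There are two usual contributors:

- PI reports accessible DNA, and differences in chromatin packing mean that twice the DNA need not bind quite twice the dye.
- Small baseline offsets or nonlinearity in pulse area measurement can compress the ratio. A background of just 5% of the G1 signal gives about 1.95.

Your CVs are good, S phase is reproducible and typical of asynchronous HeLa, and constraining the fit changes it no more than your replicates vary. Leave the ratio free and make the figure. Show one representative histogram with phase percentages, report S phase as 28 ± 1% (mean ± SD, n = 3), and name the fitting model.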